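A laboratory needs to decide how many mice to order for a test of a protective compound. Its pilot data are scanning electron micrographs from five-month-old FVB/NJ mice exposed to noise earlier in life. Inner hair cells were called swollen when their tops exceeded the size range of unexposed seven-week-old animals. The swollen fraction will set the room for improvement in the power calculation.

Each surface reflects both age and injury. Healthy FVB/NJ cuticular plates can enlarge and acquire a knob by about four months while hearing stays good. Therefore:

Exposed minus young = (exposed minus same-age unexposed) + (same-age unexposed minus young).

Only the first bracket measures injury, so including the second exaggerates the room for improvement. Rescore against unexposed five-month-olds at matching cochlear positions before calculating power. Check doubtful bulges by transmission electron microscopy of radial sections, where normal plates remain uniformly dense. This aging pattern comes from one colony, so confirm it locally.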